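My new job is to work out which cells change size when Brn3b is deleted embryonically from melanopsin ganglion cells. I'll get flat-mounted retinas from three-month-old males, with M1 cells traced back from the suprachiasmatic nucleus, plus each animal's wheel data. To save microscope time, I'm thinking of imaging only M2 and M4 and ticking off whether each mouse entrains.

That shortcut would lose a phenotype. The traced M1 cells carry the name "Brn3b-negative," but their somas and arbors shrink in this knockout too. My tick box would also hide something, because these males still entrain, only less well. I need amplitude, light-phase activity, and onset timing and scatter from the wheels. I'll check Brn3b mRNA per cell against confirmed knockouts in the same hybridization batch. Most of all, I'm booking enough microscope time to count the traced cells and compare their shapes across genotypes at matched positions.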